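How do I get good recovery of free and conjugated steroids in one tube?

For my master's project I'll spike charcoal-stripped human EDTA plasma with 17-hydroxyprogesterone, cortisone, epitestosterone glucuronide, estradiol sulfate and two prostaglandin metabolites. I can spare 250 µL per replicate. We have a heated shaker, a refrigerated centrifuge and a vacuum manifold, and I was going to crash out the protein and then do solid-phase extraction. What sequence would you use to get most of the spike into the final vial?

A recovery figure is the fraction of your spike that stays in the liquid when the protein drops out, sticks to the cartridge, and then comes off again. What you do before the crash changes that fraction. In spiked, stripped plasma, a short proteinase K digestion gives more back than precipitating straight away. Phosphoric acid, the customary additive for releasing bound analytes, gives less back, so don't use it.

Steroids in plasma are largely protein-bound, and cutting up the protein may keep them out of the pellet, although the accompanying calcium and warm mixing could also explain the improvement. You get the benefit in either case.

Start by mixing your 250 µL aliquot with 10 µL of internal standards (50 ng/mL) for five minutes at 4 °C.

Next comes the digestion. Add proteinase K (5 µL, 20 mg/mL) and calcium chloride (5 µL, 0.25 M). Fifteen minutes on your shaker at 2000 rpm and 37 °C is a workable setting.

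Now crash the protein with zinc sulfate (125 µL, 0.1 M) and cold methanol (250 µL). Give it ten minutes at 1200 rpm and ten in the centrifuge at 3220 × g, both at 4 °C.

Transfer 375 µL of the clear liquid into 225 µL of water. You want about 25% methanol, because stronger solvent weakens retention of polar compounds.

Use a 10 mg Oasis HLB cartridge, since both MAX sorbent and MTBE extraction lose conjugates. With 500 µL for each solvent, condition with acetonitrile then water, apply the diluted sample, rinse with water then 5% acetonitrile, and collect in acetonitrile.

On average, this route returns around three quarters or more of each class. Blow the eluate dry with nitrogen at 45 °C, take it up in 100 µL of methanol/water (2:3), and inject.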